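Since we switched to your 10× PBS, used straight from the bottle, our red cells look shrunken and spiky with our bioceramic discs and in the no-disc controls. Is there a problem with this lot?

The lot is very unlikely to be the problem. The 10× PBS is a concentrate and needs diluting tenfold before use. Straight from the bottle, it has roughly ten times the salt concentration that red cells tolerate comfortably, so it draws water out and leaves them shrunken and spiky. That also explains why your no-disc controls look the same.

Add 100 mL of concentrate to 900 mL of deionized or distilled water and mix well. If the bottle has been cold and contains crystals, warm it until they dissolve first. Check the pH after dilution, when it should be about 7.2 to 7.4, as the concentrate normally reads differently. If you have an osmometer, expect roughly 280 to 315 mOsm/kg. Filter through 0.2 µm if you need it sterile.

Start again with fresh cells, and use the 1× solution for every step, including washing cells, soaking discs and preparing extracts. Any results obtained with the concentrate should be repeated, including hemolysis readings. Fresh discs are best, because porous ceramics retain salt and concentrated phosphate can alter a reactive surface. Remake any fixative prepared with the undiluted buffer as well.

Before committing more discs, put fresh cells in the diluted PBS for 30 minutes and examine a wet mount. Most should be smooth and biconcave. If many are still spiky, the usual causes are contact with glass, loss of plasma protein during washing, older blood or drying on the slide. Try fresh blood on a plastic slide, viewed promptly, with 0.1 to 0.5% albumin in the buffer. Keep the albumin to the morphology check, as it can mask hemolysis.

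If cells still look wrong in the correctly diluted PBS but normal in 0.9% saline or your previous buffer, send us the lot number and your pH reading, plus osmolality if available, so we can investigate.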